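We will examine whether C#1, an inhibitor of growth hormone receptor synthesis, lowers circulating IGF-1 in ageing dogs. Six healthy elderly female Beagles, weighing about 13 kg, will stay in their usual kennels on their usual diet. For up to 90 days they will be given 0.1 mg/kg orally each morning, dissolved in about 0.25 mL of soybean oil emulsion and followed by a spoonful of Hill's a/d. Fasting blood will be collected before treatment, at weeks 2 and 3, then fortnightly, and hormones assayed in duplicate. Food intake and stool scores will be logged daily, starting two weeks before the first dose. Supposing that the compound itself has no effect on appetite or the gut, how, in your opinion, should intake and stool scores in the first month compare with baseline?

The main thing to weigh is whether the daily oil could loosen stools or blunt appetite by itself. Even if the 0.25 mL were pure oil, it would supply only about 0.23 g of fat, or 2 kcal. An elderly 13 kg Beagle eats roughly 600–750 kcal a day, including perhaps 20–30 g of fat, so you are adding 1% at most to her fat intake. Oil generally takes teaspoons or tablespoons to upset a dog this size. Your dose is a twentieth of a teaspoon and is digested within hours, so it will neither saturate fat absorption nor accumulate in the gut.

The a/d is the larger addition. A spoonful of roughly 5–15 g supplies 6–18 kcal and up to about 1 g of fat. That is around 1–3% of daily energy, so even full compensation would mean leaving just a few grams of kibble, within ordinary daily variation.

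I would expect both intake and stool scores to stay essentially at baseline through the first month, with the occasional soft stool or unfinished meal occurring about as often as before. A sustained change would deserve investigation, as these amounts of vehicle and treat would be an unlikely explanation.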